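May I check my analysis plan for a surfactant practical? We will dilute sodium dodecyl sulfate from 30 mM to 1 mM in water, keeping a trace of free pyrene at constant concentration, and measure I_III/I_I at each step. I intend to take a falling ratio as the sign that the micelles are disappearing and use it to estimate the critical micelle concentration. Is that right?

The standard reading takes a falling ratio to mean that pyrene is entering water, and its weakness is that it fails for pyrene attached to the ends of certain poly(morpholine-2,5-dione)s. Those nanoparticles start at a water-like value and rise as they degrade.

Your pyrene is free, however, and simply passes from micelles into water as they disappear, so its ratio does fall. No hydrolysed control or peak timing is needed. Plot the ratio against the logarithm of surfactant concentration and estimate the critical micelle concentration from the transition, as you planned.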